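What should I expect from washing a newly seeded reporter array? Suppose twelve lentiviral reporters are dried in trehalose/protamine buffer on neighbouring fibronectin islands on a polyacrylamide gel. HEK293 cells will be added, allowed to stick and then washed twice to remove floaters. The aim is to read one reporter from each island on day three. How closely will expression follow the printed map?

Expect more cells expressing a neighbour's reporter than you would get without washing. On these arrays, a rinse after attachment increases cross-contamination, and so does a rinse before seeding. Even an unwashed array can have a few such cells, but those within an island respond largely alike.

Put the cells directly onto the freshly printed, unrinsed gel and give them 30 minutes at room temperature. Then transfer the dish to the incubator in the same medium, floaters included. Drop both washes unless washed dishes outperform unwashed ones from the same print run.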